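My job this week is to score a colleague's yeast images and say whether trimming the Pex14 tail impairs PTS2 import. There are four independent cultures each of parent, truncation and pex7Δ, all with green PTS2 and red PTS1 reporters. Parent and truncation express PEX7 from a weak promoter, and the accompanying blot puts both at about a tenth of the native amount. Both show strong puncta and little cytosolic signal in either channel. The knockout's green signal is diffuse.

Can I take a normal-looking mutant at face value here? I would hesitate if these cells had their native supply of Pex7. That carrier is reused and normally plentiful, so cargo can keep arriving even when a mutation slows its cycle. But the blot shows that both strains already run on about a tenth of that supply, and the parent still imports well. The large reserve that would worry me is gone. I have no new strains to build and can score the images in the usual way.

First, I'll check that growth conditions and exposure settings match, exclude saturated fields, and hide the strain names from myself.

Second, I'll outline the cells and use the red puncta to mark peroxisomes. That lets me measure green at the right places even in the knockout.

Third, I'll subtract background and calculate mean peroxisomal intensity divided by mean cytosolic intensity for each channel in each cell, keeping the same thresholds throughout.

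Fourth, I'll reduce the measurements to one value per reporter per culture. The cultures are my replicates, however many cells I count.

Fifth, I'll restore the labels and estimate the difference between truncation and parent, with a confidence interval. The knockout gives me the floor for green, so I can judge any difference against the full range of the assay. A drop in green alone would point to the PTS2 pathway, whereas a drop in both colors would suggest a general import problem.

Finally, I'll write down what the numbers support. If the ratios agree and the interval is narrow, I'll report that the truncation caused no detectable PTS2 import defect under these conditions, stating the Pex7 level and attaching the blot. If the interval is wide, I'll ask for more cultures before deciding.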